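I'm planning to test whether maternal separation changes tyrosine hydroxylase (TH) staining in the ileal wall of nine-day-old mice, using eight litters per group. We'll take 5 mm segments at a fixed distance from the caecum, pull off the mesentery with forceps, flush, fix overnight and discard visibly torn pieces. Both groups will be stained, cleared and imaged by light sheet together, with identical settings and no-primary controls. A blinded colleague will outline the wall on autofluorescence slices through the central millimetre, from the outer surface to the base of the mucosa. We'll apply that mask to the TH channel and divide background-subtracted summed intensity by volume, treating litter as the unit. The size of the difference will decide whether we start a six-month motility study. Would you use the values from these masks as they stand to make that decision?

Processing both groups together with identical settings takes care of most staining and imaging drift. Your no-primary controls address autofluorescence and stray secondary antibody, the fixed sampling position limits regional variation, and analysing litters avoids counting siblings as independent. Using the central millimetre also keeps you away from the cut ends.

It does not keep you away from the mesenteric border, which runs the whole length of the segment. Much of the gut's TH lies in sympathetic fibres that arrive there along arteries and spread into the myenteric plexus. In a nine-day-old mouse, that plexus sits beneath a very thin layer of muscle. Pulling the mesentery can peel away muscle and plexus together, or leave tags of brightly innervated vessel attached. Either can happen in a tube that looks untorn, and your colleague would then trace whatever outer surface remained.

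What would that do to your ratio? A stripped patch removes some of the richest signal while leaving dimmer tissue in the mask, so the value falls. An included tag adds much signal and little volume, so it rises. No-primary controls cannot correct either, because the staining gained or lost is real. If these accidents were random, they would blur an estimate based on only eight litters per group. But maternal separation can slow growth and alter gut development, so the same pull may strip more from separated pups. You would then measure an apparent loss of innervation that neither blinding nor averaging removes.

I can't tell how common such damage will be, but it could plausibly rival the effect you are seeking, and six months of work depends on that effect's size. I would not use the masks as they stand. Going back through the same autofluorescence slices may not be enough to repair them. It has been found experimentally in cleared neonatal gut, though the evidence is still thin, that a missing outer layer can barely show in individual images, and that nerve bundles can remain against the wall after the mesentery has been excluded. Both are easier to recognise on a whole surface with the nerves visible.

Ask your blinded colleague to build 3D surfaces of each segment from both channels and inspect every side for edges where muscle gives way to exposed submucosa. The mask should cover only wall in which the myenteric and submucosal plexuses are both present, and a segment with no such wall should be dropped. Weak TH within intact layers must stay, since it could be your effect. Incoming bundles should be cut away according to their path from outside the wall, whatever their brightness.

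Check whether more tissue was excluded from separated pups, and calculate the group difference with and without trimming, because the size of these biases is not established. Use the estimate from intact, trimmed wall to judge whether the six months are justified.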